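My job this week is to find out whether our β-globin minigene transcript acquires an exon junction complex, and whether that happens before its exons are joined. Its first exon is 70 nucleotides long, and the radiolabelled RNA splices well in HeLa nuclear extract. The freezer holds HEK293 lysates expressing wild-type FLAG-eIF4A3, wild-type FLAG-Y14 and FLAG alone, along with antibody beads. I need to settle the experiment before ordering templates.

I need a band that means the complex has actually closed on the RNA. An ordinary eIF4A3 pulldown won't guarantee that, because the protein also rides along with stalled spliceosomes. The decisive ingredient is 1% Empigen BB, which removes that looser signal.

Would such a detergent cost me Y14, given that it binds through other proteins? It should not. MAGOH–Y14 locks ATP-bound eIF4A3 around the RNA, and the whole assembly tolerates Empigen. I can leave out UV treatment.

First, I will make four templates: the original, a 3′ splice-site mutant that cannot ligate its exons, and each with exon one cut to about 15 nucleotides. The short ones lack the landing site 20–24 nucleotides before the junction. I will also transcribe an intronless control.

Next, I will splice each for about two hours with each lysate already mixed in. Adding bait afterwards would fail because the assembled subunits hardly exchange.

After saving input, I will halve the reactions. One half goes onto beads in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The other gets the same mixture with 1% Empigen, from binding through the final wash.

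Then I will digest with proteinase K, extract the RNA and run it next to 12% of the input for one half. For every band, my yield is (pulldown minus FLAG-only) divided by input, times 0.12.

Both baits should retrieve the normal spliced product under both conditions. If both also retain the stalled 70-nucleotide-exon RNA in Empigen, deposition precedes joining. Its short counterpart should appear only in the mild eIF4A3 lane, while short spliced and intronless RNAs should sit near background everywhere.

This behaviour is known only qualitatively, from one substrate family, so I will compare the paired yields for losses. I also won't describe a surviving Y14 band as direct RNA contact.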